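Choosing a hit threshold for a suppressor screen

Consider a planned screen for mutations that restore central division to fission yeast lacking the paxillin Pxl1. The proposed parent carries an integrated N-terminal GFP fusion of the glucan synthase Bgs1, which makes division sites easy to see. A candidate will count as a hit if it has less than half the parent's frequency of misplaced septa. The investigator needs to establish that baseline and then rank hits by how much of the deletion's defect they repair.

A suppressor screen measures improvement over its parent, so the parent must display the defect of interest at full size. The proposed one does not. GFP-Bgs1 itself partially suppresses the ring sliding and septation defects of pxl1Δ. Some rings still slide, which makes the strain look usable, but less of the defect remains for a new mutation to repair. Modest suppressors become harder to distinguish from counting noise, and any hit is measured on top of an existing rescue. A wild-type control carrying the same fusion does not restore the lost range.

Rings in this mutant slide until the septum becomes visible, and the primary septum made by Bgs1 most likely helps hold them in place. How the tagged strain gains its advantage is a separate question. A more stable enzyme, a more active one, altered expression from the integrated copy and a difference in strain background are all candidates, with no clear favorite among them.

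The baseline is set as follows:

1. Obtain several independent pxl1Δ isolates with untagged Bgs1, together with matched wild type.
2. Stain early log-phase cultures with Calcofluor White at 50 μg/ml, which shows septa without a fusion protein.
3. Measure cell length L and the distance d from septum to nearest tip. Percent offset is 100 × (L/2 − d)/L.
4. Record the fraction above 10%, counting singly septated and multiseptated cells separately. Expect roughly a third of mutant septa above the cutoff and essentially none in wild type.
5. Set the hit threshold at half the measured parental fraction, or around one sixth.
6. Rank candidates by (parent − candidate)/(parent − wild type), using these fractions.

The screen should be run in the untagged parent, with GFP-Bgs1 introduced afterward only to locate the enzyme in confirmed hits.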